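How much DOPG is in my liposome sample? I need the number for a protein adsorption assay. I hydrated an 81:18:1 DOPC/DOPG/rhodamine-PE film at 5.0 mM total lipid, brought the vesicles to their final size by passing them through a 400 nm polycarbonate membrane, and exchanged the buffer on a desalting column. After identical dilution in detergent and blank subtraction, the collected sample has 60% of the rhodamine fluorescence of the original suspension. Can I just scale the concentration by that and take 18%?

Yes. You have about 3.0 mM total lipid, of which 0.54 mM is DOPG.

Your calculation assumes that all three lipids travel together. That assumption breaks down when small vesicles are fused inside fluorinated-oil droplets with Krytox and Mg²⁺ and then released. DOPC and rhodamine-PE survive that treatment only around a third as well as DOPG, so the membranes become more anionic and the dye underreports DOPG. People using that route need to measure each lipid's retention and adjust their input.

You sized your vesicles by pushing them through a membrane, and they never met an oil phase. Hydration and extrusion do not appreciably shift the proportions of these lipids, and a desalting column dilutes or loses whole vesicles. You can therefore proceed in the ordinary way:

1. Mix the original suspension thoroughly and prepare a dilution series, including a buffer blank.
2. Give standards and sample the same final detergent concentration, enough to dissolve the vesicles. This removes differences in scattering and self-quenching.
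3. Read everything with the same settings, subtract the blank, and confirm that both of your readings lie in the linear range.
4. Calculate total lipid as 0.60 × 5.0 mM = 3.0 mM.
5. Apply the fraction you dispensed, giving 0.18 × 3.0 mM = 0.54 mM DOPG.
6. Account for any further dilution into the assay. If you also want percentage recovery, include the loaded and collected volumes, since much of the drop may be dilution.

This figure includes DOPG in every leaflet. A protein that cannot cross the bilayer reaches about half of it in unilamellar vesicles, and less if some have internal layers, as is common with 400 nm pores.

Report the composition as nominally 81:18:1 and the concentration as determined by fluorescence. You can keep the same recipe for your next batch.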